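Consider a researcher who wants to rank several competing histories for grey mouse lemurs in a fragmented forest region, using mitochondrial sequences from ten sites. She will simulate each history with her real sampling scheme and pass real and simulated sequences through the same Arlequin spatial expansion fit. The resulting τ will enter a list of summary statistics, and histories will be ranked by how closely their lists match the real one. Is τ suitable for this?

Mutations accumulate along diverging lineages, so pairs with ancestors of similar age form a peak of pairwise differences. The model allows one nonzero peak. Where strongly structured grey mouse lemur populations have two, it passes its test while τ follows the dominant one, which misleads anyone reading τ as the expansion date.

Here, however, τ = f(sequences), and the comparison is between f(real) and f(simulated). The same f appears on both sides, so any tendency to follow one peak acts on both, and no date is read from it. She should keep τ among her summaries and rank the histories as planned.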